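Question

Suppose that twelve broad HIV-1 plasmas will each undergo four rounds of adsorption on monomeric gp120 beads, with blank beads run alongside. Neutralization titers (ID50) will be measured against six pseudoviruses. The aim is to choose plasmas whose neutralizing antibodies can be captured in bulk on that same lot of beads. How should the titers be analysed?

Model answer

Dilution and nonspecific loss are the obvious concerns, but the blank beads account for both.

A lone subunit can miss antibodies that recognize the complete structure. N332-dependent plasmas sometimes resist gp120 depletion, possibly for this reason, and since findings vary between laboratories, anyone assigning epitopes should check with single and double glycan knockouts in several backgrounds.

That error requires an inference from beads to epitope, and none is being drawn. A plasma whose antibodies ignore these beads is unsuitable for capture on them, whatever site it targets.

Analyse as usual. Divide blank-bead ID50 by gp120-bead ID50 for each virus, count ratios above two as depletion, and choose the plasmas with the largest and most consistent ratios.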